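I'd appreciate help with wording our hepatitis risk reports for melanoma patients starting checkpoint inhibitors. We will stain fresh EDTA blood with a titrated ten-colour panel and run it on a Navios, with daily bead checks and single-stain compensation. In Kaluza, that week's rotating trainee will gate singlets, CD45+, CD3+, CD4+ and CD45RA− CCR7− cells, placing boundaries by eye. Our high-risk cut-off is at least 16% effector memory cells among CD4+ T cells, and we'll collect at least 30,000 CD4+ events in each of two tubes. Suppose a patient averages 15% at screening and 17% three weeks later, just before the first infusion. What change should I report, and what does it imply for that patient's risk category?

I need to know whether anything besides the patient could supply two percentage points. Counting is unlikely to: with 60,000 CD4+ events per visit, the standard error of the difference is roughly 0.2 points.

What else do the materials do? EDTA chelates calcium, but these markers stain well in fresh EDTA blood. Tube walls, lysis and washing lose cells, yet moving 17% to 15% would require selectively losing about 14% of effector memory cells, which seems unlikely. Antibodies can bind Fc receptors, though plasma IgG and CD3 gating limit that. CCR7 staining varies with temperature, and tandem dyes can degrade, but consistent incubation and compensation should keep those effects small. The fluorochromes also spread signal into neighbouring channels, which compensation cannot undo, blurring the negative boundaries.

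That brings me to the gating. CD45RA and CCR7 both shade from positive to negative, with many cells near the lines. Three weeks apart, different trainees will probably draw those lines, and they need only disagree about two cells in every hundred. I'd roughly expect differences of a few points from placement by eye, enough to create this rise or hide a larger one. Beads cannot detect that, and duplicate tubes gated by one person share the same bias, so their agreement would be falsely reassuring.

I would therefore report both values without claiming a biological rise or a move from low to high risk: "CD4+ effector memory cells measured 15% at screening and 17% before infusion. The latter is nominally above the 16% high-risk threshold, but the two-point difference may reflect gating variation between operators. Risk classification is borderline, pending review." I'd have one experienced analyst regate both visits using a fixed rule, and have the trainees gate identical files to establish an indeterminate zone around 16%. Liver monitoring should continue whichever category results.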